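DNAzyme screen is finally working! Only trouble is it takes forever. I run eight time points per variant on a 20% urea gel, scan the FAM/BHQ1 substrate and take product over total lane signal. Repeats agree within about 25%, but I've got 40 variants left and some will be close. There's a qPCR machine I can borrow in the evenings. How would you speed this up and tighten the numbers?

Borrow the qPCR machine. Provided FAM and BHQ1 flank the cleavage site, each well gives a whole time course, so 40 variants in triplicate fit into two or three evenings. It also avoids a probably modest bias in your gels: any quenching left in the intact substrate makes product over total signal overestimate cleavage.

1. Start with 20 µL reactions containing 100 nM substrate and 1 µM DNAzyme for single turnover, annealed without the metal cofactor.
2. Equilibrate at your assay temperature, add the metal with a multichannel, seal and start promptly. Run fast variants a column at a time.
3. Read FAM every 30 seconds at constant temperature, and export raw fluorescence without baseline correction or ROX normalisation.
4. Include substrate alone, a no-metal control, fully cleaved substrate and the parent DNAzyme on every plate.
5. Fit an exponential with the starting signal and plateau free, and report rates relative to the parent to reduce variation between evenings.

First try three variants you've already ranked, since a FAM product that stays bound can distort the signal. If so, fall back on gels with four time points, quantifying product against a fully cleaved standard.

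To correct your existing gels, use product/(product + f × intact), where f is the cleaved to intact brightness ratio of equimolar standards on your gel. Don't take f from the qPCR machine, because BHQ1 can lose most of its quenching in urea gels, probably through chemical modification.

Retest close contenders side by side from fresh dilutions, and double the DNAzyme to check that the rate is saturated.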